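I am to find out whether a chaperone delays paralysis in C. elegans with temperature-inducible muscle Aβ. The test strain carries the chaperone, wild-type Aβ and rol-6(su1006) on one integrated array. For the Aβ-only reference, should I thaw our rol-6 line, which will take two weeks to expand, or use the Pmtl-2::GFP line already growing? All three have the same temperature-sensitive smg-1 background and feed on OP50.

The quicker option changes two things between strains: the gene I care about and the label used to follow it. A label has biology of its own, and when only one side carries it, whatever it does gets credited to the gene.

Here that label is rol-6. I would have guessed that worms which already move badly would stop sooner, making my test conservative. In fact, Rollers paralyze later in this assay than worms with the same Aβ construct and the intestinal GFP marker. Nobody knows why, and the evidence rests on few strains, so I can't assume a size and subtract it. Beside the GFP line, a useless chaperone could look protective.

Paralysis should be compared only between strains that share a marker, so I'll thaw the Roller line. After a pilot to locate onset, I'll shift synchronized third-stage larvae from 16°C to 25°C and score every two hours, beginning 12 to 18 hours later. Each genotype gets three populations totaling over 100 worms, in at least three runs. My estimate will be the chaperone strain's time to 50% paralysis minus that of the Roller reference in the same run.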